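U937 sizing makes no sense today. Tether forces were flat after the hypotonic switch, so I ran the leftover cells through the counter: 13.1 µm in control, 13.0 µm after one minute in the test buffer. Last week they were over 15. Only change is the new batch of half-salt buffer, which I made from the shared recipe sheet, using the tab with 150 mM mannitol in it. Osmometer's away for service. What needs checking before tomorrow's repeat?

The mannitol is almost certainly the cause. Half-strength salts give about 150 mOsm/kg and 150 mM mannitol adds another 150, so you probably made the isotonic low-salt control. That explains both the unchanged size and the flat forces.

Check the tab against last week's recipe, then remake it without mannitol. Relabel today's batch and keep it as your control for ionic strength.

Before pulling tethers, size cells after one minute in the remade buffer, expecting about 15 µm again. Use that same buffer for any counter dilution, since isotonic diluent reverses the swelling. If they don't swell, try fresh cells in control buffer mixed 1:1 with water, and check the counter with sizing beads. Save sealed aliquots for when the osmometer returns.

Judge the buffer by size, since leukocytes can swell by unfolding spare membrane while tether force stays flat. That doesn't always hold, so measure force on the same cells before and after switching.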